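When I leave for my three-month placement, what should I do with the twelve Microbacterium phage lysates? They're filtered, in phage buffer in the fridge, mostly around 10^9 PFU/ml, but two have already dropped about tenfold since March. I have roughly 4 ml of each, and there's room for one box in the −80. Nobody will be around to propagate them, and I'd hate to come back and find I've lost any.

I'd split each lysate between the fridge and the −80, so that no phage depends on one method. Keep about 2 ml at 4 °C, tightly capped and in the dark. Most will still be easily recoverable after three months, and even several more tenfold drops would leave enough to propagate.

Mix the other 2 ml with sterile glycerol to 15 to 20% final (1 ml of 50% works), and divide it among four screw-cap cryovials. That makes 48 vials, which fit in one box with room for glycerol stocks of the host strains. DMSO at about 7% is a good alternative if that's your lab's routine.

Titre everything now, then thaw one vial of each after a day or two and spot dilutions. Most freezing damage comes from the freeze and thaw themselves, so this shows which ones are sensitive while you can still act.

Give the two declining phages extra attention. If you have a week, make fresh plate lysates and store those both ways, checking that the buffer contains about 10 mM magnesium and 1 mM calcium. For any that freeze badly, also freeze infected cells: let the phage adsorb to growing host for 10 to 15 minutes, add glycerol and freeze promptly. You can recover them by plating on a fresh lawn.

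If possible, leave a small duplicate set in another lab's fridge in case yours fails.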